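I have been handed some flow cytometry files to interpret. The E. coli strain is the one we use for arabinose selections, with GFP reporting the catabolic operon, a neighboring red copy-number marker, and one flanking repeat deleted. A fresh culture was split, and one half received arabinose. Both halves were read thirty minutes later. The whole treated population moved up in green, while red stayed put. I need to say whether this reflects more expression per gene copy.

A neighboring marker can miss extra gene copies when generations of selection enrich rare duplications that exclude it, even after a repeat is deleted. Could that have happened here? These cells had thirty minutes, about one division at most, and the entire distribution shifted. No rare variant could have taken over, so I have no reason to add a dosage assay. I will gate both samples alike, subtract autofluorescence, and compare median green signals. I will report induction, with more expression from the existing copies.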